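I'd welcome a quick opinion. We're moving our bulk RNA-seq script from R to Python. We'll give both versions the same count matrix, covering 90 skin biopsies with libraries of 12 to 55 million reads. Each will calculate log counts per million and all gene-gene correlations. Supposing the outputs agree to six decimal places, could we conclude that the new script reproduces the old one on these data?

Ratios with a variable reference do invite suspicion, because the reference can supply the apparent effect. The shaded side of an irradiated mouse ear, for instance, loses deep pigment and so exaggerates the exposed side's gain. Likewise, many genes aren't proportional to library size, and global scaling can create or hide correlations. Anyone interpreting those correlations biologically needs to test each gene and correct any dependence.

Your question, however, is whether two programs perform the same calculation. The distortion may well be present, but identical counts and formulas will put it equally into both outputs. So yes, you could draw that conclusion. Run both with ordinary scaling, align the gene identifiers, and report the largest absolute difference between the correlation matrices.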